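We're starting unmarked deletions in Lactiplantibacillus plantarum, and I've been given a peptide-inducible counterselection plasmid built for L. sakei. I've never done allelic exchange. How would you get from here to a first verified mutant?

First check that the plasmid kills your strain on induction, since L. sakei peptide systems often work in L. plantarum, but a kill cassette can fail completely even in a close relative. Get the map and confirm the matching peptide, its sensor and regulator genes, and the replicon. Sequence the cassette too, as small regulatory changes can matter in a new host. You need a suicide or conditional vector for exchange, so move the cassette if it replicates stably.

- Test the cassette on a replicating plasmid, spotting dilutions on selective MRS with 0, 25 and 100 ng/mL peptide. Aim for at least three logs of killing, with normal uninduced growth.
- Choose a nonessential gene and clone joined 1 kb flanks, leaving a few codons at each end in frame.
- Electroporate 1 to 5 µg into glycine-grown cells, starting around 2 kV in a 2 mm cuvette. Recover for three hours in MRS with sucrose and magnesium, then select, typically on 5 µg/mL erythromycin or 10 µg/mL chloramphenicol.
- Confirm integration by PCR, first passaging under nonpermissive conditions if the vector is conditional. Repeat the killing test on the integrants, since a single copy at your locus may select less well.
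- Grow two integrants without antibiotic for 20 to 30 generations, then plate dilutions on peptide.
- Screen about 24 antibiotic-sensitive colonies with primers outside the arms, as many will be wild type. Restreak, sequence and freeze two independent mutants.

Allow four to six weeks. If transformation is poor, try unmethylated plasmid DNA. If killing is weak, compare any other versions of the cassette in your strain, or use pheS counterselection, or Cre-lox if a small scar is acceptable.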